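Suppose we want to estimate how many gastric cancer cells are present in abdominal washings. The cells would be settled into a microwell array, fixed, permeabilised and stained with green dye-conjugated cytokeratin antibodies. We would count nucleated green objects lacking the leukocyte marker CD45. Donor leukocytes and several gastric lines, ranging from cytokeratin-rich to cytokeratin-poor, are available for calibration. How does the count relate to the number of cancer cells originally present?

Equating the two would treat every unstained cancer cell as absent. A counted cell must both reach the array and score positive, so

expected count = N × r × d,

where N is the starting number, r the fraction recovered and d the fraction of those detected.

For low-cytokeratin lung cancer lines spiked into blood and counted in microwells, d is about 0.1 with directly labelled antibodies. Unlabelled primaries plus a fluorescent secondary raise it to roughly 0.5 to 0.75. Gastric cells may behave differently, but a similar d would hide most of them.

Separating r from d requires an independent label. Mark your poorest and richest lines with a fixable tracker in a spare channel, and mix known numbers separately with leukocytes. Stain matched aliquots both ways, setting thresholds with unspiked and no-primary controls. Avoid mouse IgG1 anti-CD45 with an anti-mouse IgG1 secondary. Then

r = tracked cells / N

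d = cytokeratin-positive tracked cells / tracked cells.

Fix low recovery first, and troubleshoot staining and imaging if the rich line fails. Then judge by the poor line. If both stains fail, try adding another marker and retest. Keep direct staining if both do similarly well, and switch to indirect if direct falls far behind.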